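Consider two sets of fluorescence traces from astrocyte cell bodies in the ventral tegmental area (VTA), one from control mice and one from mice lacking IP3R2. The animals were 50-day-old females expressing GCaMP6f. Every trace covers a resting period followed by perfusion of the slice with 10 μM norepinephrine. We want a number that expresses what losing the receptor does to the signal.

Fluorescence follows calcium, which other IP3 receptors can probably still release here. Write R = (F − F0)/F0, where F0 is mean pre-drug fluorescence. If controls oscillate up to height A, knockouts may hold near A/3. Any threshold below A/3 passes both, making responder counts look alike. It follows that we should compare maximum R and its integral over the response's first minute as knockout-to-control ratios, alongside shape. Those ratios require responding controls, which some labs do not find, for unexplained reasons. Verify yours first, and measure the ratios yourself, because one third is provisional.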